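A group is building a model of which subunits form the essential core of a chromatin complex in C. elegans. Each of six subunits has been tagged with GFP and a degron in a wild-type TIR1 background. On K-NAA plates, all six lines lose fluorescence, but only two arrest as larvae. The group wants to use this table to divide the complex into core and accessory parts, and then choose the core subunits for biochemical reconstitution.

A degron phenotype depends on the auxin as well as the target. The same strain can arrest on IAA yet reach adulthood on K-NAA, and neither compound is always stronger. How often they disagree is unknown.

It follows that each "accessory" assignment could reflect the compound chosen, leaving a necessary subunit out of the reconstitution. Fluorescence cannot resolve this, because GFP loss does not predict severity, perhaps because the imaged cells are not those that govern arrest.

Both outcomes must therefore be measured. Grow every line, and the TIR1-only parent, separately on 4 mM IAA, matched ethanol (1% for a 400 mM stock), 4 mM K-NAA and plain medium. Stage at least 100 synchronized animals per condition daily through day four, inspect adult gonads, and check GFP in several tissues after at least two hours.

The decision rule follows directly. Given healthy controls, reproducible arrest on either auxin means that a subunit is required. "No requirement detected" demands normal development and verified depletion on both. Build the model from those calls, and confirm with a null allele before omitting a subunit.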